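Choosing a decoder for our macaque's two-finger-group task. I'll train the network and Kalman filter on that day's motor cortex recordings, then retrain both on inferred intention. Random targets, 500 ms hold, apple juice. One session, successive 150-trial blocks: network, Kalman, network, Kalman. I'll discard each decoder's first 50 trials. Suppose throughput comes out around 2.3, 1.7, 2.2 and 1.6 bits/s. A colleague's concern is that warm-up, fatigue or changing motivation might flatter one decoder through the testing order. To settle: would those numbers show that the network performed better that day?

The network goes first in each pair, so a steady decline from fatigue or satiety would favour it. The repeated blocks show how large that effect is. Each decoder drops by 0.1 bits/s over two block positions, or about 0.05 per block. The network averages 2.25 bits/s and the Kalman filter 1.65, a gap of 0.6. Since the network runs one block earlier on average, drift accounts for about 0.05 of that, leaving about 0.55.

The middle two blocks give a direct check. There the network runs after the Kalman filter, when the monkey has done more work and drunk more juice, and it still wins by 2.2 to 1.7. Warm-up would tend to penalise the network, which opens the session, and dropping each decoder's first 50 trials removes much of the initial adjustment anyway.

For motivation to produce this pattern, it would have to fall, recover almost completely and fall again, each time in step with a decoder switch. With the same task and reward throughout, there is no good reason to expect that independently of how well the decoders work.

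Testing order is therefore much too small an influence to explain these numbers. Yes, they would show that the network performed better that day, by roughly a third in throughput.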